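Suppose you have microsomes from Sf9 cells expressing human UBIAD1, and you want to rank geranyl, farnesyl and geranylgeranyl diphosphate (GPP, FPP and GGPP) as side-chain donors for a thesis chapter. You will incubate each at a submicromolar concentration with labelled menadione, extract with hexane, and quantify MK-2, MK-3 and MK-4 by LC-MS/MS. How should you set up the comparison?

Start with what produces each peak. While formation is linear, the amount of product is P = E × t × v(d, m), where E is the amount of protein, t is time, and v is the specific rate with donor d at added magnesium concentration m. At equal protein and time:

P(GGPP) / P(FPP) = v(GGPP, m) / v(FPP, m).

Magnesium cancels only if it changes both rates by the same factor. In these microsomes, it moves them in opposite directions. MK-4 formation from 100 nM GGPP falls as added MgCl₂ rises from zero to 30 mM, while the FPP and GPP reactions are stimulated. A single magnesium-rich buffer looks fair, but tilts the ranking toward shorter donors. You therefore need a curve for each donor.

1. Start with no added MgCl₂. Use 5 µg protein in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, 100 nM deuterated menadione and 100 nM donor, for three hours at 37 °C.
2. Test each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. This step matters most, since results differ between labs. Microsomes can carry magnesium, so the zero point does not establish metal independence.
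3. Where activity changes, substitute NaCl at three times the MgCl₂ concentration to match ionic strength. A similar change means the effect is not specific to magnesium.
4. Compare pH 7.0 with 8.5, and repeat these checks for each new preparation. Purified, yeast-expressed UBIAD1 given 10 µM GGPP is stimulated by magnesium and prefers pH 7.0.
5. Calculate donor ratios both in a shared buffer and at each donor's optimum, stating the magnesium beside each ratio.

For routine assays, omit the supplement where the curve falls, add it where the curve rises, and use any convenient level in the tested range where it is flat.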